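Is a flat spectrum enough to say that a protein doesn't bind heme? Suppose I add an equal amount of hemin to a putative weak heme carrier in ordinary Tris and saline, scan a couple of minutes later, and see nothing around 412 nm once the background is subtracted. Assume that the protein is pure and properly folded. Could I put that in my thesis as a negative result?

You would risk recording a slow binder as a nonbinder. Purified HtpA from Shewanella oneidensis would fail your test even though it binds heme, because in the absence of reductant its peak stays hidden for more than four hours. Including 5 mM dithiothreitol (DTT) brings its signal forward and increases it. How widely that applies to other carriers is an open question, so find out for yours.

Mix 10 µM protein with 10 µM fresh hemin in two tubes, and include 5 mM fresh DTT in one. For each condition, let hemin alone and protein alone age beside the mixture, all at 20 °C away from light. Collect spectra right away, at 30 minutes and hourly until hour six. Remove the buffer background from each, then take both controls away from the mixture.

Should a peak creep up, wait for it to plateau and make sure a nonbinding protein doesn't produce it too. Should nothing appear, try sodium dithionite without oxygen, with its own controls. If that is blank as well, write "no binding detected" and list the conditions and times.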